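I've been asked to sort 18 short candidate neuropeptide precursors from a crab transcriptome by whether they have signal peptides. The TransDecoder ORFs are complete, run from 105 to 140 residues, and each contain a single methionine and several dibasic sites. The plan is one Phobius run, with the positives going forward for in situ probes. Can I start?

I'd be feeding software-chosen beginnings to a predictor that cares about distance from the beginning, and padding at the front can change such a predictor's verdict. When TransDecoder starts too early, Phobius can take a signal peptide for a membrane helix. The cure then is to trim to the methionine just upstream of the helix and rerun.

But that requires the real start to lie inside the predicted ORF, at a later methionine. These ORFs are complete, so each begins with methionine, and that is the only one it has. With ordinary AUG initiation, there is no later start for TransDecoder to have overshot. I'll do the single run and send the positives on.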